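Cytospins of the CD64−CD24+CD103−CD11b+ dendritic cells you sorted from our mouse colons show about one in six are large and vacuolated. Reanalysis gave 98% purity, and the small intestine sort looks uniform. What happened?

Most likely these are macrophages that genuinely fit your gate. The colon has an atypical CD11c+CD24+ population lacking CD64, F4/80 and CD88 that is essentially absent from small intestine, which would explain your two sorts. The 98% only shows that the cells match the gate, not that they are DCs.

Add CD14 and CD26, with CD103+ DCs and CD64+ macrophages as staining references. Sort the CD14+CD26− cells (the suspected macrophages), CD14+CD26+ DCs and CD14−CD26+ DCs separately, and cytospin all three. Don't simply dump CD14+ cells, as that discards Th17-inducing DCs. These lineage assignments are provisional, so check that the vacuolated cells fall in the CD26− fraction and readily ingest zymosan.

If they don't, consider these causes:

1. CD64-dim macrophages passed as negative, with autofluorescence making them look CD24+. Backgate the existing files, looking for high side scatter near the CD64 boundary. Titrate CD64 on digested colon using a bright fluorochrome, set CD24 against a colon FMO, and exclude autofluorescent cells using an empty channel.
2. Macrophages travelled with DCs as doublets. Tighten singlet gating, keep 2 mM EDTA in the buffer, and filter just before sorting.
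3. Real DCs became vacuolated during the harsher colon digestion. Shorten it, collect into cold medium with serum, and spin promptly.

Check the nuclei too, since eosinophils are also CD24+CD11b+, but have ring-shaped nuclei and pink granules.

If it remains unclear, compare Mertk and Zbtb46 by qPCR across the fractions, with CD64+ macrophages as a reference. Meanwhile, treat cytokine or RNA data from this colon sort cautiously, because one macrophage in six cells could dominate them, particularly for Il6.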